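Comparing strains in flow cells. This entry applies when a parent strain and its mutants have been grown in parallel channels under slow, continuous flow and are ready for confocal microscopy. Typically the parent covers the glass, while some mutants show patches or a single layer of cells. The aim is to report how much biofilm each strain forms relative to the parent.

1. Flush all channels at one identical, higher flow before measuring, using complete medium at growth temperature. Growth flow leaves unattached cells that count as biomass and make severe defects look mild, however many replicates you run.
2. Set that flush beforehand on spare parent channels, because no universal setting is established. Step up until drifting ends and biomass stabilises without tearing. Log ml/h and duration, since pump speed depends on tubing.
3. Photograph matching fields on either side of the flush to see what left. Keep both sets when studying dispersal or weak attachment, because fragile biofilm may leave too.
4. Resume growth flow and apply SYTO 9 with propidium iodide, since SYTO 9 also stains dead cells. Record biomass, membrane damage and filaments, which suggest blocked division.
5. Verify an intact parent, planktonic growth of the mutant and flush-resistant biofilm after complementation. These guard against excessive flow, poor growth and unrelated mutations.
6. Reserve the word biofilm for viable, retained material. Report what washed out as loosely associated cells.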